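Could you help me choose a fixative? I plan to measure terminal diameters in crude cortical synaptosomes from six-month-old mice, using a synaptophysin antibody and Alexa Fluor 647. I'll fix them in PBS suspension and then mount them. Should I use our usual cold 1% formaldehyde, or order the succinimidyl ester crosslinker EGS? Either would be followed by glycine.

Your particles will still be moving while the fixative acts. Preservation can rearrange soft material, and the altered dimensions then look native. X-ray workers meet this in resin-embedded muscle, whose filament lattice still gives a signal, but at a reduced spacing. Your error would run the other way, since two terminals stuck together can be measured as one large one.

Which fixative avoids that is a matter of observation, and the evidence is qualitative. Formaldehyde visibly clumps synaptosomes even when brief, cold and quenched, probably because its reversible reactions let crosslinking resume. EGS adds no visible clumping, so order it.

Dilute a fresh stock in dry DMSO to 2–2.5 mM, fix for 10 minutes, and quench with 50 mM glycine for 30 minutes at 4°C. The negatively charged terminals will bind to polylysine-coated glass in an hour without centrifugation. Keep pelleting and delays to a minimum, because aggregates also form without fixative. Finally, stain for the largely exclusive markers VGLUT1 and VGAT, and treat double positives as suspected aggregates.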